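Anyone who knows that platelets inflate plasma readings of the lipid sphingosine 1-phosphate might assume that the hardest spin gives the lowest value. A moderate spin does lower it, by clearing platelets. But a long, hard one nudges it up again, possibly because squeezed red cells release their own supply.

Polymer chemists meet a similar reversal. The linker 1,3-diaminopropane joins certain chains into a network that resists softening, yet a surplus lowers the softening temperature, probably because half-attached linkers curl into rings. The mechanisms differ, but in each case a helpful trend turns around.

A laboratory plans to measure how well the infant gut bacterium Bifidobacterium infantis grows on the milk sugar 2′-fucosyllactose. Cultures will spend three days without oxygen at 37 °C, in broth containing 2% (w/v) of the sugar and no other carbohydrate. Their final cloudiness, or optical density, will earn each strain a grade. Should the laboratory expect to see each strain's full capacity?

Only if the trend holds all the way to the chosen dose, and nothing in the plan tests that. Sugar is the dial here, as spin and linker were above. If it is turned too far, the cultures will be thinner than they could be, and a strong grower may pass for a middling one.

This does happen with 2′-fucosyllactose: the customary 2% can give little more than half the biomass reached on less. Nobody knows why, and it is established for only one strain in one medium, so simply doubling the readings is no cure.

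The laboratory should first try about seven concentrations from 0.2 to 2% on several strains, recording triplicate curves for 72 hours. It should then screen near the peak, perhaps 0.6–0.8%, retain a second concentration, and run the full series on any strain before calling it weak or acid-limited.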